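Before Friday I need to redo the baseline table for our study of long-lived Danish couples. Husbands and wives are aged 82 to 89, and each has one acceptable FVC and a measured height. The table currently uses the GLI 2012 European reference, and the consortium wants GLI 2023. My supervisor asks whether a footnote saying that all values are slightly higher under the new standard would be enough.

The footnote assumes that a pooled prediction must sit below the highest group's. A refitted model offers no such guarantee. GLI 2023 weighted each ancestry once per sex, regardless of age, so Europeans and their larger volumes still dominate late life. The curve appears to have taken up that change in composition.

At 163 cm, a woman's new predicted FVC passes the European value at about 78. At 177 cm, a man's does so at about 91. Our couples fall between those ages, so I expect most wives to lose points while husbands gain a little or barely move. An overall mean could hide that.

I need both predictions for each person, particularly since tall husbands cross sooner. Then I will take old percent predicted × old prediction / new prediction and tabulate the sexes separately. I will also run GLI 2012 Other, which keeps the original age curve, and include it if the comparison between spouses changes. The weighting explanation remains untested by refitting, and my table cannot establish which reference better represents healthy old age.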